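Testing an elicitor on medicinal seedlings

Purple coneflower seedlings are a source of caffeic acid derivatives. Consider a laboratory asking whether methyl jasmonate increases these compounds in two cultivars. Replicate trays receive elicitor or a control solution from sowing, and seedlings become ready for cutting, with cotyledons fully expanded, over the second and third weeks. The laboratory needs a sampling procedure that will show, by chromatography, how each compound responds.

Sample early and late seedlings separately, and make cohort a factor in the analysis. Plants that arrive at one stage a week apart may differ more in phenolics than treated and untreated plants, and need not respond alike. A single composite per tray can therefore hide a real response or make slower development look like elicitation.

1. Germinate roughly 200 seeds from each lot in advance and use their timing to set two harvest windows.
2. Sow the cultivars in separate trays, with enough seed for even the smaller cohort to give about 0.1 g of dry tissue per tray.
3. In each window, cut only seedlings with fully expanded cotyledons and leave younger ones growing. Tally and discard overgrown plants. If seedlings become ready continuously, cut daily into the preset windows.
4. Count, weigh, freeze and freeze-dry every tray's cohorts apart, recording dry mass before extraction. Always take the same organs. Measure shoots and roots, because equal stage does not guarantee equal size.
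5. Model each compound and chemical class on elicitor, cohort, cultivar and their interactions. Add a random tray effect, as cohorts sharing a tray are not independent replicates.
6. Present the elicitor's effect within each cohort, together with the cohort shares.
7. Where a whole-tray concentration is wanted, compute C = (1 − w)E + wL from the early concentration E, the late concentration L and the late share of dry mass w. Compute it again with the control's w. The difference shows how much comes from the altered mixture.

This advice rests on narrow evidence from melon, so neither the size nor the direction of any difference can be assumed for coneflower. Splitting can be dropped if a pilot shows similar composition and responses in both cohorts. Note also that cohort bundles germination speed, length of exposure and possibly genotype, and this design cannot tell them apart.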